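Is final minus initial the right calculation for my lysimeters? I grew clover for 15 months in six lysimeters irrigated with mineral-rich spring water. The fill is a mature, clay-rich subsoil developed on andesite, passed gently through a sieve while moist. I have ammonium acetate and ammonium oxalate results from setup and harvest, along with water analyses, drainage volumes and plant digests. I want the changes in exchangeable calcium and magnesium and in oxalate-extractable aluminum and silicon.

Yes, that calculation suits your material. It becomes misleading in early weathering of freshly crushed rock, where broken surfaces and fines probably inflate the starting yield and then disappear with leaching. You used gently sieved mature subsoil. Its extracts are dominated by existing exchange sites and secondary phases, which are the very pools you want to follow, so the setup samples are a valid baseline.

1. Confirm that both sets of samples had the same preparation, reagent strength, pH, extraction time and ratio of soil to solution. Both oxalate extractions should have been run in the dark.

2. Convert each result to moles per lysimeter. Subtract the reagent blank molarity from the extract molarity, multiply by the extract volume in liters, and then multiply by the dry mass of the fill divided by the dry mass of the subsample. If you sampled by depth, calculate each layer separately and add them.

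3. Subtract the setup pool from the harvest pool for each element and reagent. A positive value is a net gain. A negative value is a net loss, as can happen when clover takes up exchangeable magnesium.

4. Average the six differences and give a confidence interval, treating each lysimeter as one replicate. Include the starting and ending amounts so readers can judge the scale of the change.

5. Compare the changes with irrigation inputs minus drainage export and plant uptake. Expect only approximate agreement, since the reagents do not recover every pool and small changes in large stocks are hard to measure.

You can then report the changes in exchangeable cations and oxalate-extractable elements directly. Naming a particular mineral would require mineralogical evidence, and attributing the changes to clover would require unplanted lysimeters, but your question needs neither.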